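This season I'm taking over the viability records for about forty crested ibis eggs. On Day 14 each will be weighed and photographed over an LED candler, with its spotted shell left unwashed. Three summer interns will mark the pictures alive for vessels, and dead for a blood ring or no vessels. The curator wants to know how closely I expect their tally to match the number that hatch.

The two verdicts ask for unequal evidence. Life requires finding something delicate through a marked barrier, while death requires only failing to find it. Under any such rule, whatever spoils the view pushes the errors in one direction.

Here the spots and the limits of the photograph will probably hide fine vessels, which in ibis only become visible around Days 13–16 anyway. Nor can I count on a distinct blood ring to confirm a death. So I expect too few eggs to be called alive, and some of the "dead" ones to hatch, provided nobody discards them.

I'll change the sheet to use the cue with the best support in this species, the edge of the air cell. In the blunt-end photograph, a sharp, smooth border between the bright space and the dark contents gets ALIVE. A blurred border or vague cavity gets NOT ALIVE, which includes infertile eggs. Poor pictures get UNREADABLE, and missing vessels count for nothing. The border sharpens over Days 7–12, so Day 14 will do.

It hasn't been validated as a rule on its own, so I'll tell the curator to expect some mistakes, and have an experienced keeper recandle every egg with a blurred border before it is removed.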